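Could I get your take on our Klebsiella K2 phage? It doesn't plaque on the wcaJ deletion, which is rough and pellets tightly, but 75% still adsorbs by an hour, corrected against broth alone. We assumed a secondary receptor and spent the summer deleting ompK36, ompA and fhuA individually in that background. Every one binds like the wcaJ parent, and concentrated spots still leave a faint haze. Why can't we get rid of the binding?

My best bet is leftover capsular polysaccharide, which all three protein deletions would share. Rough colonies and tight pellets show only that bulk capsule is gone. A wcaJ mutant can keep enough long polymer to bind phage slowly, and the haze could be depolymerase acting on it. This doesn't hold for every strain, so check yours before deleting anything else.

I'd consider three explanations, in this order:

1. Some polymer remains. Restreak and run a PCR inside wcaJ to exclude wild-type contamination. Make hot phenol extracts from 10⁹ CFU each of wild type, your mutant and another capsule mutant or two (spontaneous rough, resistant isolates are quickest). Remove protein and nucleic acid, spin out LPS by ultracentrifugation, run 12% SDS-PAGE and stain with Alcian blue. If only strains with material near the top bind phage, that's your leading candidate. The stain isn't capsule-specific, so confirm with K2 antiserum or depolymerase.

2. Phage are sticking loosely or getting trapped in the pellet, which broth alone doesn't correct for. Dilute the mixture 100-fold, mix for a few minutes, and compare centrifugation with filtration through a low-binding 0.45 µm filter. Also titre the resuspended pellet on wild type. Recovering most of the input, including after chloroform if your phage tolerates it, means they haven't ejected their DNA.

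3. Removing the capsule has exposed a binding site such as LPS. If irreversible binding persists without detectable polymer, compare washed cells treated with periodate or proteinase K. Sensitivity to periodate alone points to carbohydrate (capsule included), and would justify competition with purified LPS, then a waaL or outer core mutant.

Alongside the gel, compare adsorption on those same strains, an unrelated capsule-negative strain, E. coli K-12 and broth. Use about 10⁸ cells/mL and 10⁵ PFU/mL, sampling at 2, 5, 10, 30 and 60 minutes, but stop wild type before progeny emerge. An hour can make weak binding look impressive, so compare rates. If another capsule mutant barely binds despite intact LPS and outer membrane proteins, those alone probably aren't responsible. Slow, recoverable loss on unrelated cells suggests nonspecific sticking.

The haze could also be killing at high multiplicity, so spot tenfold dilutions alongside a phage-free 100 kDa filtrate of the lysate (which may lose depolymerase too), and check whether the titre rises in liquid culture on the mutant.

If you still suspect a second receptor, select resistant mutants from the encapsulated parent and sequence those that stay mucoid. Test your three deletions in that background too, since plaquing will reveal whether infection needs them.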